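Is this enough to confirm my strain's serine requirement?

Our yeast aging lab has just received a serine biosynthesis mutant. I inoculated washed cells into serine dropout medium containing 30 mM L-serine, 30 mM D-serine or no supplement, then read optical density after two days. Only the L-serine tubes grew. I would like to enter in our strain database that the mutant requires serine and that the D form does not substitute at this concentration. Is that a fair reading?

Yes, enter it as written. D-serine becomes a doubtful negative control when you measure stationary-phase survival, because at 10–30 mM it can lengthen yeast lifespan without serving as a replacement nutrient. Using it as the sole baseline then understates L-serine's benefit.

You measured growth in dropout medium, and your claim concerns nutrition, which is exactly what that assay tests. The unsupplemented tubes establish the requirement, the L-serine tubes show rescue, and the D-serine tubes show failure to substitute. Record the medium, concentration and incubation time with the entry.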